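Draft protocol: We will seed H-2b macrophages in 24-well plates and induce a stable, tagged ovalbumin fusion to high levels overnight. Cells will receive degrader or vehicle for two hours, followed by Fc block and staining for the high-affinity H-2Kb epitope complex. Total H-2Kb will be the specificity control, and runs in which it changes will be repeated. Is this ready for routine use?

Comments: The control sits on the very pathway being stimulated. A reference in that position can respond along with the sample, and then gives false verdicts. Leaf researchers who zero a peroxide sensor with the reductant DTT face something comparable: in some plants it oxidises the sensor, probably by triggering peroxide production, and the supposed floor lifts.

Our floor is total H-2Kb. If it lifts when the degrader works well, we will throw away the strongest runs and keep the weakest.

Emptying a large store of antigen can add H-2Kb to the surface, beyond exchanging the peptides already there, probably because suitable peptides are in short supply. This is documented in only one macrophage line, so measure it, and revise the draft as follows.

1. Remove the requirement for constant H-2Kb, and do not normalise to it.
2. Add an allotype-specific stain for H-2Db, which does not bind the epitope.
3. Give parental cells degrader and vehicle, and subtract their complex-stain background.
4. Accept H-2Kb rises confined to expressing cells with flat H-2Db. If both allotypes rise only in expressing cells, consider additional epitopes.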